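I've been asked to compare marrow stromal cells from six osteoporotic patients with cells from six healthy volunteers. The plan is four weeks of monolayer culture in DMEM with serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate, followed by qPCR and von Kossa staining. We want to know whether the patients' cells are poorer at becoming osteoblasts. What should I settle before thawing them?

First, swap the β-glycerophosphate for 3 mM sodium phosphate, pH 7.4, to steady the dose. Release from the ester restarts at each feed and varies by donor and stage, while markers shift with dose. If dissolved phosphate drives part of that shift directly, as seems likely, faster release could pass for better differentiation. Von Kossa also misses low calcium-to-phosphate ratios, so I'll assay both ions colorimetrically against bone's molar 1.63. Outcomes vary by lab, so I'll check medium phosphate and that ratio in two donors, then thaw the rest once both look right.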